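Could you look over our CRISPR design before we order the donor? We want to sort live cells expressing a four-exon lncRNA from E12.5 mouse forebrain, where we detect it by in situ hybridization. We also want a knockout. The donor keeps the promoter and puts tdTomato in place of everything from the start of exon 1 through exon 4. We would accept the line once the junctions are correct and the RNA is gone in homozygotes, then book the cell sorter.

Move the reporter's starting point to exon 2 for the sorting line, leaving exon 1 and the first intron intact. Your present design could pass both acceptance tests, and even cause a phenotype, without producing any red cells. Like lacZ, tdTomato depends on the edited locus making a usable transcript, and the promoter alone does not guarantee that.

This is a precaution. Direct evidence of failure comes only from lacZ at Hotair, where the near-complete replacement does not report and the exon 2 version does. Loss of regulatory or splicing elements is a plausible but untested explanation, and your original design may well work. I would proceed as follows.

1. Build the full deletion too, because the RNA retained in the exon 2 allele might still function. Compare the homozygous phenotypes. Check whether a neighboring gene may share the promoter, which would be another reason to favor exon 2. Give tdTomato its own start codon and Kozak consensus in both donors.

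2. Map the actual breakpoints in each line. If published reporter images exist, find out exactly which allele produced them. Regard any untested design as unvalidated.

3. Before booking the sorter, examine about five E12.5 heterozygotes per line. Include wild-type littermates for autofluorescence and a proven tdTomato line to check detection. Allow "no specific fluorescence" as an outcome.

4. Compare fluorescent sections with in situ hybridization on stage-matched wild types. If the positive control glows and the RNA is present but heterozygotes are dark, suspect the allele. If the RNA is also missing from those samples, try other ages.

Sort from whichever line reproduces the RNA pattern. If neither does, locate the cells by in situ hybridization. A dark full deletion remains useful for phenotyping.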